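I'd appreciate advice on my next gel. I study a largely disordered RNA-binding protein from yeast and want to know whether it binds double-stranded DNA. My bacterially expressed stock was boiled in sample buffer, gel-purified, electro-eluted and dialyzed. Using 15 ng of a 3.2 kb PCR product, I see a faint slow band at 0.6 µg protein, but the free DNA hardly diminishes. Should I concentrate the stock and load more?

Loading more would also add more of whatever came with the protein. Bacterial nucleic acids can survive your procedure: RNA can mask binding, and DNA could account for that faint band.

1. Incubate three 500 ng samples for 30 minutes at 37°C with buffer, 2 units DNase I, or RNases A and T1 (0.5 and 20 units). On stained agarose, see which enzyme removes which band.
2. Pretreat some stock with the smallest RNase dose that clears the RNA, alongside a mock portion of equal age.
3. Make sure the treated protein remains soluble, lacks RNA on a gel, and has an A260/280 of approximately 0.5–0.7 after fragment cleanup. Otherwise, try anion exchange or on-column 4–8 M urea followed by refolding.
4. Run the decisive comparison by titrating 0.1–0.8 µg of each portion against your PCR product. Add probe alone, probe with every RNase level used, and each portion without probe, since contaminating DNA can run more slowly after digestion.

Real binding progressively depletes free probe and gives a band missing from all controls. Evidence for masking is limited and qualitative, so let this comparison show how much it matters for your protein.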